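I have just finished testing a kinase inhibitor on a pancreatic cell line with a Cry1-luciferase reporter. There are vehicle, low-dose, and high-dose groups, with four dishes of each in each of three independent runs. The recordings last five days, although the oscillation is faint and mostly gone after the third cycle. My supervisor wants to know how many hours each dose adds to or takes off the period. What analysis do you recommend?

Most people would fit a damped cosine and quote its p-value, but with three faint cycles the choice of estimator can decide the sign. The likely reason is that successive cycles differ in shape, and replication cannot remove a bias common to the dishes. A second sinusoidal fit is little help because it makes similar assumptions.

Keep the fit, y = A·exp(−kt)·cos(2πt/τ + φ), and set four other estimates beside it: the average intervals between maxima, minima, ascending crossings of the mean, and descending crossings. Take all five from hours 24 to 96, after subtracting a centered 24-hour moving average and smoothing over three hours.

For each estimate, compare each dose with vehicle by permuting labels within runs 10,000 times. Ten comparisons give a Bonferroni threshold of 0.005.

Hand your supervisor five differences per dose. When they lean the same way, quote their range, even if some are nonsignificant. A solitary effect is only a lead. When significant ones contradict each other, say that no consistent change was established. How common such reversals are is poorly known, so check with a second reporter.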